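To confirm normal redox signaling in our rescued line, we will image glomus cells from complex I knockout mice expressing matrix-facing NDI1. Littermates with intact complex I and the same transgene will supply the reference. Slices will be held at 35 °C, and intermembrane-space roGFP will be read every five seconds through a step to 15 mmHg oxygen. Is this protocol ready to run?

Review: Both of your groups carry the foreign enzyme, and neither is observed where that enzyme acts. An added component can shift the site of signal production without visibly changing the signal next door. If it does so in the reference too, agreement between the groups conceals the shift.

I would expect two reassuring intermembrane rises, from which you would wrongly infer normal signaling. NDI1 appears to override complex I, and probably sheds electrons into the matrix during hypoxia, making peroxide that may escape outward.

Make two changes before starting. First, record with matrix-targeted roGFP, because on the evidence so far NDI1 reverses the matrix response from a fall to a rise in both of your genotypes. Second, add wild-type and knockout animals without the transgene, which should show the fall. Make sure that no GFP reporter accompanies NDI1. For each cell, take background-subtracted F400/F484 at the end of hypoxia minus its baseline, confirm recovery, and finish with 0.1 mM hydrogen peroxide. Use the transgene-free wild type as your definition of normal.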